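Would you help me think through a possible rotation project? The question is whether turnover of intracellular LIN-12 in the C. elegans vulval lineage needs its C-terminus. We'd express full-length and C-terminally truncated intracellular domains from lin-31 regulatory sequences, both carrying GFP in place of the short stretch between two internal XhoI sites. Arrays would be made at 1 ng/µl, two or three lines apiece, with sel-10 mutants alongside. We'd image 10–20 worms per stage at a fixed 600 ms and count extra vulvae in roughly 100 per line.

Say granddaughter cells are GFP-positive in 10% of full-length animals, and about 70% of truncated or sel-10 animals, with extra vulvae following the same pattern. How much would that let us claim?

Both constructs use the same regulatory sequences and exposure, and 10% against 70% is a large gap, even with 10–20 worms per stage. If it holds across independent lines, chance differences between arrays are an unlikely explanation.

Could the stretch you replaced with GFP affect stability itself? It might shift the absolute lifetime, but it is missing from both constructs, so it can't by itself explain their difference. The tagged full-length protein also disappears in wild type and persists in sel-10 mutants, which tells us that it still responds to the turnover machinery you care about. The extra vulvae then indicate that the persisting protein is active in signalling.

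So you could claim that the C-terminus is needed for efficient clearance of intracellular LIN-12 in the vulval lineage, that clearance also needs SEL-10, and that losing either increases LIN-12 activity. That fits SEL-10 recognising the C-terminal region, although direct binding would be a separate experiment. It sounds like a good rotation project.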